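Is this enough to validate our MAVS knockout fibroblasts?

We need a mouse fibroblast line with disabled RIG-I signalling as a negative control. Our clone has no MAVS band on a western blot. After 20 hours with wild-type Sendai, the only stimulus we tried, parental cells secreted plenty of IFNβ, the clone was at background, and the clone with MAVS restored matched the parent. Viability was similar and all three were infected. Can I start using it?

Yes, you can take that result at face value.

Relying on wild-type Sendai becomes risky when a knockout makes as much interferon as its control and someone concludes that the protein is unnecessary. A partial contributor, or one serving mainly NF-κB or IRF7, can be missed that way. Such a claim would call for antagonist-deficient strains, unrelated stimuli and separate readouts for each branch.

Your clone's IFNβ was at background, so the virus has plainly revealed the defect. That is what should happen without MAVS, the core adaptor through which RIG-I induces interferon. The cells were alive and infected, which deals with the obvious technical explanations. Recovery on restoring MAVS ties the failure to the intended gene and argues against a quirk of the clone.

You have no need for a wider virus panel. Freeze an early-passage stock, record the dose and sampling time, and start using the line, with parental and mock-infected wells on each plate as usual.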